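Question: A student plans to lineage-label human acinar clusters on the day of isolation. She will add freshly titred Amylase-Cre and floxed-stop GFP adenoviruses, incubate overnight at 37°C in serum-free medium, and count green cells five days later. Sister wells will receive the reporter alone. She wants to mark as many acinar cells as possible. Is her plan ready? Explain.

Model answer: Reporter leakiness is the obvious concern, but the sister wells would expose it. Less obvious is the long collection of a signal from something unstable. Whatever changes before it is recorded goes uncounted. Airborne drugs caught on untreated filters read low in this way, probably because they degrade while sampling continues, and chilling afterwards recovers nothing.

Her cells start becoming duct-like during the warm night, so the amylase promoter fades before it can supply enough Cre. Many acinar cells will stay dark and be lost to the trace.

She should transduce overnight at 4°C, which holds the cells in their acinar state yet still permits adenoviral delivery. Using each virus at a multiplicity of 100, she should then wash, add medium with 5% serum and move to 37°C for expression. Five warm days later, she can expect nearly 30% labelling, more than her original plan would give.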